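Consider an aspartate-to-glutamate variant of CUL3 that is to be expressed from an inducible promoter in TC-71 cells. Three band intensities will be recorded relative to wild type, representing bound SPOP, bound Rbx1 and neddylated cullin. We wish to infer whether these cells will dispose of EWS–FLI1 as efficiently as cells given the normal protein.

Disposal requires assembly, neddylation, substrate capture and ubiquitin transfer. Those bands arise from the first two alone, so later failures escape them. CUL3 E358Q indeed gives normal bands without lowering EWS–FLI1.

SPOP–substrate binding, compared at equal substrate input, adds capture. Substrate abundance reflects transfer too, and therefore ranks highest. Depleting a working ligase should raise its substrate, so depletion in carrier lines offers supporting evidence.

Hence compare abundance across matched, nonsaturating cullin levels, without proteasome inhibitor. If wild type clearly lowers it against empty vector and the variant repeatedly lags, withhold "neutral".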